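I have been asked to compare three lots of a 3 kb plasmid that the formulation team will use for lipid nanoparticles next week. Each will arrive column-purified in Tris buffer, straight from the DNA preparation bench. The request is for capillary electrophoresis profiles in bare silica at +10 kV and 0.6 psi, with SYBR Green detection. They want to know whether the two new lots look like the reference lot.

The mention of nanoparticles makes me pause over polarity. If I were measuring free plasmid in a finished formulation, it could sit under the particle peak at these settings, and I would try a neutral coating with negative voltage. These lots have not met any lipid, though, so there are no particles to overlap with the DNA. Reversing would also cost me resolution among DNA variants, which I want for a lot comparison.

I will bring the lots to the same concentration and stain each with 10% v/v of 1:100 SYBR Green. My running buffer will be 25 mM Tris at pH 8.0 with 1:10,000 dye. After a blank, I will inject each lot in replicate, placing the reference at the beginning and end to reveal drift. Then I will overlay the traces and compare peak positions, shapes and relative areas, flagging differences larger than the variation between repeat injections.

The requested settings fit the job, so I will run all three lots in bare silica at normal polarity.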